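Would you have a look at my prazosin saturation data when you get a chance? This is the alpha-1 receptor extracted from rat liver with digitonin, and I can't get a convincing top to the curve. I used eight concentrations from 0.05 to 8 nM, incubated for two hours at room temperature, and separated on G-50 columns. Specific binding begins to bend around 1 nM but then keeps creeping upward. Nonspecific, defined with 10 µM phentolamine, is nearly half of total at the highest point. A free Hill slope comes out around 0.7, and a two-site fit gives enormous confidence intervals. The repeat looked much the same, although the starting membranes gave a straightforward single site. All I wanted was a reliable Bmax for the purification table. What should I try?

My best bet is that you have one site, and the creep is nonspecific binding that isn't subtracting cleanly. At 10 µM, phentolamine can displace prazosin from low-affinity sites other than the receptor, and prazosin carried through G-50 in digitonin micelles raises the background. With blanks at half of total, small errors can produce that tail.

I'd work through these in order:

1. Check the blank. At 8 nM prazosin, titrate phentolamine from 10 nM to 100 µM, alongside an unrelated antagonist such as tamsulosin. If there is a plateau followed by a second drop, use a concentration on the plateau. Include heat-inactivated extract and digitonin buffer, each with and without competitor. Any displaceable binding there is artifact.

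2. Reduce micelle carryover. If buffer alone gives substantial void counts, bring digitonin down to about 0.1%, keep it identical in every tube, and collect a narrower fraction from cold columns. If that fails, try GF/B filters soaked in 0.3% polyethylenimine.

3. Check the low end. Depletion or incomplete equilibration can distort the fit. Count the added ligand, keep bound below about 10% of it, and compare two and four hours at 0.1 nM. If binding falls, follow it longer. Continuing loss suggests the receptor is decaying, so try overnight at 4 °C. A fall to a stable, nonzero plateau may instead be slow equilibration, so measure on that plateau.

Before using more extract, refit your existing total and nonspecific counts together as one site plus a linear background, with the Hill slope fixed at 1. If the totals need a steeper linear term than the blanks, that supports undersubtraction. Then repeat with about twelve concentrations from 0.02 to 5 nM in triplicate.

For the table, you can fall back on a single concentration near 2 nM with the validated blank, multiplying specific binding by (Kd + L)/L, where L is free prazosin. Use the soluble Kd, since solubilization can change affinity, and footnote the method. With a Kd of 0.5 nM, for example, the correction is only 1.25-fold.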